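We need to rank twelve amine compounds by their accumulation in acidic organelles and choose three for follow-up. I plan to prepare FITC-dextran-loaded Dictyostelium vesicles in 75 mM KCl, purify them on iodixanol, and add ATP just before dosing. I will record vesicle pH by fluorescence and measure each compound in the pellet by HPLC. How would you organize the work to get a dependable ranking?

Revise the isolation before testing any compounds. Monovalent ions over roughly 25 mM can cause aggregation and drain the proton gradient, and lengthy purification can drain it too. Late ATP may fail to rescue it, leaving you ranking mostly membrane binding.

1. Replace the KCl medium with 210 mM sucrose, 20 mM HEPES free acid, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mm fresh dithiothreitol. Set pH 7.3 using Tris. This change matters most.
2. Pass ice-cold cells twice through a 5 µm polycarbonate filter.
3. At 4 °C, clear at 1,000×g for five minutes, then at 2,000×g and 4,000×g for ten minutes each. Pellet at 20,000×g for ten minutes, and omit the iodixanol.
4. Take up the pellet in the same medium with 1 mM ATP and 10 mg/ml bovine serum albumin, and dose promptly.
5. Rank compounds by uptake without nigericin minus uptake with 2 µM nigericin.

Experience with the salt limit varies among labs, so pilot one batch. Look for dispersed vesicles around pH 6 to 6.5 that nigericin brings near the buffer's pH.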